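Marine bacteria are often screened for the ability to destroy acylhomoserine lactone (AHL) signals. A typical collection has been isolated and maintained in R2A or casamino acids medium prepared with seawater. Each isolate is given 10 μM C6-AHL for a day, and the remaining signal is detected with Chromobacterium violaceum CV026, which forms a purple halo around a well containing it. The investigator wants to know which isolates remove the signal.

Use these media for growth only. They can abolish the halo with no cells present, so adding AHL directly to cultures can make every isolate look like a degrader.

Pellet 0.5 mL of turbid culture, remove all the medium, and resuspend the cells in 0.5 mL of phosphate-buffered saline (PBS) containing 10 μM C6-AHL. Shake at 30°C overnight, up to 24 hours, then test the supernatant on CV026. Count a reduced or absent halo only if AHL incubated identically in cell-free PBS gives a clearly purple one.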